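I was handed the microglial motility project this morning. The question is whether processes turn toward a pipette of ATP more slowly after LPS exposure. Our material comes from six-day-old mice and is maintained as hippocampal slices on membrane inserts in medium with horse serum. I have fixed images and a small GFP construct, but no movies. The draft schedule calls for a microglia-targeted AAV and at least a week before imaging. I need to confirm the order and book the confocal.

Young mice and serum make me wonder whether I could save time. If these were isolated shake-off microglia, I would skip the special capsid and the week's delay. Single-stranded AAV-DJ with CBh, at 5 × 10^4 genomes per cell, can label those evenly and faintly in two days while leaving inflammatory markers at baseline. Experience differs across labs, so I would verify even that in a spare dish.

But I have slices. The vector must penetrate tissue full of neurons and astrocytes that also take it up, and permissiveness in isolated cells does not predict what happens there. The draft schedule stands.

I'll order the targeted capsid with a microglia-restricted cassette, try a few doses on spare inserts, and inspect them at seven and fourteen days. Iba1 staining will tell me whether the green cells are microglia. I'll compare morphology and inflammatory transcripts with untreated slices of the same age, and confirm that labeled processes still approach ATP. Then I'll book the earliest time that gives reliable tracing.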